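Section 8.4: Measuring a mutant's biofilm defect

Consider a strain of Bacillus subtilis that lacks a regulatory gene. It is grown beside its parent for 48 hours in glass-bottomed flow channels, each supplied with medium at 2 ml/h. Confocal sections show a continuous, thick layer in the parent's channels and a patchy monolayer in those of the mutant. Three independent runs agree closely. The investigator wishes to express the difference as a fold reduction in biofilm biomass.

Slow flow leaves settled and loosely attached cells in place. Counting them as biofilm understates the defect, however many runs agree. Each channel should therefore receive an identical faster flush of complete medium, at growth temperature, before biomass is measured. As there is no universal setting, raise the flow stepwise in spare parental channels until drifting cells vanish and biomass levels off with structures intact. Compare fields before and after flushing, restore the growth flow, and add SYTO 9 with propidium iodide to reveal membrane damage. Only retained, viable cells justify the term biofilm.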